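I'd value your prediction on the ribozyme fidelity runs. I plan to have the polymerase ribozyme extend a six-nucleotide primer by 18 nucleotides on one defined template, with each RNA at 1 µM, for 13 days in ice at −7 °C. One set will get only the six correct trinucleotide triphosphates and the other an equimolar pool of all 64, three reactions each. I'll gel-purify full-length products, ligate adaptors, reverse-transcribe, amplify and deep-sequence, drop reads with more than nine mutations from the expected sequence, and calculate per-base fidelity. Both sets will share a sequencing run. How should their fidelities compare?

I'll start at incorporation. With only the six correct triplets, an error generally requires one to bind at the wrong site, usually with several mismatches. The full pool supplies nine single-mismatch competitors at every step, including wobble partners, so it offers much easier routes to errors.

Gel purification then leaves behind products that stalled after a mismatch, flattering the full pool in particular. Ligation may favour some sequences, while reverse transcription, amplification and sequencing add similar background to both sets. These effects should narrow the gap without reversing it.

Could the cutoff decide the result? At an illustrative 97% fidelity, a genuine copy averages about half an error in 18 bases, so almost none would exceed nine. Random sequences average 13.5 mismatches, and only roughly 2% would pass. Contamination would have to be very heavy to matter, so I expect nearby cutoffs to give essentially the same answer.

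I predict higher fidelity with the six correct triplets, probably near the processing background at roughly 99% or better, and a few percentage points less with all 64. The full-pool figure is the meaningful test of substrate discrimination, although it describes only full-length products on this template.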